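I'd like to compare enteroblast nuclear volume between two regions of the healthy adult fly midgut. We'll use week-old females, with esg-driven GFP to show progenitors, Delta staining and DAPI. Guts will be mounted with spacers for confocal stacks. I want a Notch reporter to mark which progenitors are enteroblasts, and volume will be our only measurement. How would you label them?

Squashed nuclei would be the first concern, but your spacers prevent that.

You will be sorting cells with a single cutoff, and such tests can make a lesser response look like none. In Chlamydia, mild tryptophan starvation induces starvation genes without the transcript loss seen under harsher treatment, probably because the thresholds differ. In your tissue, the standard Su(H)GBE-lacZ reporter leaves stem cells blank despite their low Notch activity. Measuring that activity takes E(spl)mβ-lacZ and a Notch RNAi control.

However, you are drawing no conclusion about stem cell signalling. Those cells are excluded whether their activity is low or zero, so missing it can't change an enteroblast's volume.

Use Su(H)GBE-lacZ in the ordinary way. Stain for β-galactosidase, select the GFP-positive, Delta-negative cells that express it, and segment their nuclei in the DAPI channel. Then compare the two regions within each gut.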